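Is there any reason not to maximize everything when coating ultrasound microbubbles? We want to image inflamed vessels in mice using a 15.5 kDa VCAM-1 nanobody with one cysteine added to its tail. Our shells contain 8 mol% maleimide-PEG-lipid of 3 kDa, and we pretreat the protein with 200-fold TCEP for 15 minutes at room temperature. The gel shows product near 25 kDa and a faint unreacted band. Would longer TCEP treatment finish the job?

Go shorter. One lipid would bring your protein to 18.5 kDa. Calculate (product − starting protein) / lipid and you get (25 − 15.5) / 3, roughly three lipids. The two additional sites most plausibly come from the nanobody's core disulfide, which TCEP can reach under your conditions. Extending the treatment would encourage this for very little extra yield.

Keep the same TCEP excess, but stop at 5 minutes or do the 15 minutes on ice, and desalt without delay. Also reformulate with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Avoid dropping to 1–2% maleimide, where you could waste over half your protein.

Load the quenched reactions before washing, next to free nanobody and your current preparation. Look for intensity moving from 25 toward 18.5 kDa while the unreacted band stays faint. If that band grows, you need slightly more reduction or maleimide.

This advice comes from liposomes, and gel counts are only estimates. Extra anchors have not been shown to impair binding, so compare your preparations on VCAM-1-positive and negative cells before imaging.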